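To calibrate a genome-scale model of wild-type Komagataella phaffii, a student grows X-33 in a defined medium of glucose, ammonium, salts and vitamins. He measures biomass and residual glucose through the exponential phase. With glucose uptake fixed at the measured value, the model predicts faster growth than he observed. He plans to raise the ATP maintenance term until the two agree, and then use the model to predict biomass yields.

The calibration data come from X-33 grown with no histidine, and all three questions turn on that detail.

Question 1. Why should he leave maintenance alone for now?

Answer. Despite its wild-type label, X-33 is a bradytroph, meaning that it grows without a nutrient, but slowly. Its His4 has glycine where cysteine 557 belongs. The model assumes unhindered histidine synthesis, so tuning maintenance could disguise an enzyme defect as an energy cost and distort later yield predictions.

Question 2. Which measurements should replace his current ones?

Answer. He should supply L-histidine in both preculture and main culture, starting at 40 mg/L for 5 g/L glucose, with unsupplemented and double-dose replicates alongside. He should sample hourly, take µ from the linear part of ln(OD) against time, and remeasure glucose uptake. A dose suffices when doubling it leaves µ unchanged. The model must then permit histidine uptake, capped at measured consumption or at roughly µ × 10–15 mg per gram of dry weight.

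Question 3. Will the recalibrated model describe the wild type?

Answer. It will describe supplemented X-33, which has an altered cell wall and over 70 further mutations from GS115. Wild-type parameters should come from the ancestor, Y-11430 (CBS7435).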